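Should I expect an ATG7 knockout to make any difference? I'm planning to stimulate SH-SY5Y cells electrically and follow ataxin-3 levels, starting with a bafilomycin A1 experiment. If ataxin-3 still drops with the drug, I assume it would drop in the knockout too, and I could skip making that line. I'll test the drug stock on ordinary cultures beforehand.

**Best answer:** You couldn't predict the knockout from that. In these cells, stimulation can wipe out the LC3-II buildup from bafilomycin, so your stock test could pass while the block remains unverified where it matters.

Compare drug with vehicle in stimulated dishes and in shams treated just the same. Leave the drug on, harvest right as stimulation stops, and blot LC3-II. If the drug gives a clear increase that is no smaller with stimulation, continued ataxin-3 loss favors clearance in the knockout too. If the increase shrinks, keep the knockout in your plans.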